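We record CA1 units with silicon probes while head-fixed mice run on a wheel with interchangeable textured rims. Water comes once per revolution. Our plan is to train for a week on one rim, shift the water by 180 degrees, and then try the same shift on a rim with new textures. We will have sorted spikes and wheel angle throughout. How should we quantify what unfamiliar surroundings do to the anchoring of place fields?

Budget for a third recording, once the mice have run as many revolutions on the replacement rim as on the original. Without it, unfamiliarity is inseparable from coming second, and a second environment can leave goal coding dominant even when well learned. Fading of the bias would implicate novelty, while its survival would implicate history. The evidence is scant, comes from tactile belts, and is not consistent across labs, so treat your wheel as an open question.

Balance rim order across mice, finish the baseline before showing the other rim, and retest some animals on the original alone. Analyse the two trained rims separately.

Record about 100 revolutions on either side of each shift. For units with reliable fields in both blocks, convert the change in peak angle Δ to d = min(|Δ|, 360 − |Δ|). Take w from where fixed-reward shifts fall to chance. Count d ≤ w as space-referenced, d ≥ 180 − w as goal-referenced, and the others as intermediate. Compare these fractions per mouse across all three recordings.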